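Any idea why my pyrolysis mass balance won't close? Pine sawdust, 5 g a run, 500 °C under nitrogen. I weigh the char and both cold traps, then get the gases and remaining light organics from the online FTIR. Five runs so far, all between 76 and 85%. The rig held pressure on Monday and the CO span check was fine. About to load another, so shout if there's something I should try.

Before you load, weigh the transfer line and fittings, and add a weighed glass wool or quartz filter after the last trap. My best bet is missing tar, either condensed before the traps or passing through them as aerosol, which the FTIR won't quantify. You're looking for 0.75 to 1.2 g.

Reweigh those parts afterwards. If the line gains, keep it at about 350 to 400 °C right up to the first trap. If the filter gains, keep it permanently, watching the back pressure. Rinse anything you can't weigh with acetone and evaporate gently to weigh the residue.

Next I'd suspect the gas calculation, since a good span says nothing about flow. Using only the nitrogen flow undercounts gas during peak evolution, so measure outlet flow or correct it from the nitrogen fraction. Check that the peak stays in range and that you integrate the whole tail.

Water is the third candidate. Include any that passes the traps, put feed and products on the same moisture basis, and cap the traps before warming them for weighing. The FTIR misses hydrogen, but its mass is negligible here.

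If the gap remains, meter in a known amount of CO₂ and then water, and see which you fail to recover.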